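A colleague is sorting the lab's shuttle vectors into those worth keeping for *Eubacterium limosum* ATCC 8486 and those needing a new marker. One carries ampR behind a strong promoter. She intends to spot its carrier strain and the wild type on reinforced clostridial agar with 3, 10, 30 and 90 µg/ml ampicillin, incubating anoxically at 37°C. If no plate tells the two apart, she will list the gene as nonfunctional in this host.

This plan could condemn a usable marker. Under her conditions, ampR can give no protection on ampicillin plates while supporting selective growth on carbenicillin at about 15–25 µg/ml. The main correction is therefore to run carbenicillin in parallel.

The spacing must change too. Her series goes straight from 10 to 30, so even with the right drug she would have no plate inside the useful range. For each antibiotic, she should pour 0, 0.5, 1, 5, 10, 15, 20, 25, 35 and 50 µg/ml, and place 5 µl of each culture on opposite halves. The lowest dose that completely stops the wild type and the highest that lets the carrier grow mark the limits of selection.

She should then plate equally diluted carrier and empty-vector cultures at a dose between those limits, looking for colonies from the carrier alone. A fresh transformation, with a no-DNA control and PCR for the plasmid, completes the check.

I recommend that she keep the vector and make 20–25 µg/ml carbenicillin her first candidate for routine use.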